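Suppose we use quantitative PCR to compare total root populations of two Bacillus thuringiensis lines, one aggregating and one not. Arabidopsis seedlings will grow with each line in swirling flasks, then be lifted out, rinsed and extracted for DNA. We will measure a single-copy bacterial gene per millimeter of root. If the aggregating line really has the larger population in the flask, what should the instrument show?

Each reading comes from DNA that reaches the extraction tube, and cells get there only by staying on the root through lifting and rinsing. Aggregating B. thuringiensis can shed most of its thick biofilm on that journey, an effect known in derivatives of one strain. Changing the detector cannot bring those cells back.

Let T be the gene copies on the undisturbed root and f the fraction lost. With equally efficient extraction, the root reading is

R = (1 − f)T.

For aggregating line A and comparison line B,

R(A)/R(B) = [T(A)/T(B)] × [(1 − f(A))/(1 − f(B))].

Equal losses cancel. But if A retained a fifth of its cells and B nearly all, A would need about five times the population just to tie. Expect the instrument probably to understate A's lead, and possibly to put it second.

To find f, the lost material must be measured. Image each root before lifting, rinse both lines gently and identically in fresh medium, and image again. Transfer clumps that fall during lifting into the rinse. Pellet and extract the whole rinse, giving W copies, and check that extraction breaks up aggregates as well as it does single cells.

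The rinse also holds free cells from liquid that clung to the seedling. Assay the flask liquid for their concentration, c, and estimate the clinging volume, v, by weighing spare seedlings wet and blotted. Then

W = fT + cv.

The shed amount is therefore S = W − cv, which gives the estimates

T = R + S and f = S/(R + S).

Divide R and T by root length and compare the lines on each. If f is small or similar for both, keep the root readings. If A loses a much larger fraction and including it changes the order, use R + S as the first correction to try.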